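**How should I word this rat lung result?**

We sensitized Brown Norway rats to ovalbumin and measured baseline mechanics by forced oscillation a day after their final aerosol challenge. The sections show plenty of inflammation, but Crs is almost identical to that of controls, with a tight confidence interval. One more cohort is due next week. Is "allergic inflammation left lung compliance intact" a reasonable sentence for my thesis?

Write "small-amplitude measurements detected no difference, and a substantial full-range deficit remains possible." Your tight interval applies only to Crs. Mice exposed to dust mite can lose about a third of their compliance measured from degassed lungs while oscillometry and partial loops barely move. A shared starting air volume probably explains the extra sensitivity.

That evidence comes from female BALB/c mice in one laboratory, so treat next week's rats as a pilot and confirm suitable pressures, timings and equipment capacity.

The mouse procedure is terminal and follows all other mechanics. Under deep anesthesia, supply pure oxygen for roughly five minutes, then block the airway for five to let it absorb. Ramp slowly up to 40 cmH₂O, taking the delivered volume as total lung capacity, and come down to −10 cmH₂O. Compliance is the volume–pressure slope of the linear deflation segment, around 3–7 cmH₂O. Keep that window constant, and check for leaks or leftover gas.

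Base your sentence on that comparison, and say which maneuver produced it.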